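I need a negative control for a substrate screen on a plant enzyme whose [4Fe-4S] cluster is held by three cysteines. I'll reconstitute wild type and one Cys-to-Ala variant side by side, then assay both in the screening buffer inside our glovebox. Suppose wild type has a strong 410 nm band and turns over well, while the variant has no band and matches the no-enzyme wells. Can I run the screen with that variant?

Yes, use that variant as your negative control. Extra substitutions are called for when a single variant is still active after reconstitution, as in Thermotoga maritima LarE, where it shows nearly normal cluster absorbance and about two-thirds of the coupled-assay signal. Yours would have neither a cluster peak nor activity above background after reconstitution, and the wild type beside it would show that both the procedure and the assay work. Keep the same reconstitution and assay conditions, include wild type and a blank on each plate, and start the screen.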